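Anyone running a protein blot would assume that a band recognised by antibodies from three companies is the right one. But all three can favour an impostor, probably because they were raised against overlapping parts of the protein. The real target may be a fainter band below.

Virologists can be similarly persuaded. Several ways of blocking the herpes polymerase all prevent a rise in host transfer RNA, although that rise doesn't require genome copying. Possibly they agree because all reduce viral RNA. In both fields, several witnesses may be repeating a single source.

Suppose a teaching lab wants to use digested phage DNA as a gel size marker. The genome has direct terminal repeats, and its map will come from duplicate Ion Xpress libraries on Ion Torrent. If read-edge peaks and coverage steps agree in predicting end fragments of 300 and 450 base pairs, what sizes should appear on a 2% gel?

These predictions also have a single source, and will share its defects. Peaks and steps, like the antibodies, detect much the same thing: the fragments that reached the sequencer. The gel displays the phage's own DNA. Any tip missing from the library will make a band longer than predicted, and the marker will be mislabelled.

Expect roughly those sizes or larger. With this preparation, a sharp, repeatable peak can be about 75 base pairs short at one end and accurate at the other. The evidence is slim and the cause unknown, so we can't say which band, if either, will shift.

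Treat the mapped ends as approximate, and the repeat as a likely minimum. Before labelling the marker, Sanger-sequence undigested virion DNA outward from primers within the repeat, 150–250 bases from each predicted end. Where the signal halves and an extra A appears, take the preceding base, and calculate the fragment sizes from there.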